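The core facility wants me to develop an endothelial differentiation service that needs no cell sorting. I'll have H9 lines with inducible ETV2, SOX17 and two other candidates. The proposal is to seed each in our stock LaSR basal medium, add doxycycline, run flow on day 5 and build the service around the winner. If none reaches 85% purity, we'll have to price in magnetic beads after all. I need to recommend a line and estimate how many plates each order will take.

A marker percentage reflects the culture conditions as well as the factor. ETV2 converts roughly a third of cells in LaSR basal but over nine in ten in plain DMEM/F12. SOX17 looks nearly inactive in undisturbed H9 cultures in LaSR basal, yet approaches half VE-cadherin-positive with replating. The proposal could have me buying beads we don't need.

So I'll divide one batch of each line among LaSR basal, mTeSR and insulin-free DMEM/F12, with uninduced controls, holding prior maintenance and added growth factors constant. Half the wells will stay put. On day 2, the rest will get five minutes of Accutase at 37°C and go onto iMatrix-511 at 18,000 cells/cm² with 5 µM Y-27632. On day 5, I'll count cells and read CD31, CD34 and VE-cadherin individually.

Replating might enrich converting cells without making more, so plate estimates must come from total cells times the positive fraction, per starting well, allowing for any cells not reseeded. I'll recommend the line and conditions that clear 85% with the best yield, and size orders from that yield.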